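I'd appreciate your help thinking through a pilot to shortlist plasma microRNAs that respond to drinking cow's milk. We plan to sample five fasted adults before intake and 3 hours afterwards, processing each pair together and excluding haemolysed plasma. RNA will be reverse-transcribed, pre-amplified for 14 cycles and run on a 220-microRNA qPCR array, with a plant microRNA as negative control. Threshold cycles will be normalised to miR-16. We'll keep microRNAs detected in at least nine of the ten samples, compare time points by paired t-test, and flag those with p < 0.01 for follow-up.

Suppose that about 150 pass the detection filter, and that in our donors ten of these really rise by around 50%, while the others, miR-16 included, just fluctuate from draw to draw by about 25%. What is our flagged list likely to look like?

Each readout is a ratio to miR-16, so it responds to fluctuations in both molecules. A 25% fluctuation is roughly 0.32 cycles. Two molecules measured at two draws give a paired difference with a standard deviation near 0.65 cycles, assuming independence, while a 50% rise is only 0.58 cycles. With five donors, a true responder gives a t statistic around 2, against the required 4.6. Power is therefore only about 10%.

If milk did nothing, 150 tests would still yield about 1.5 flags on average. These errors are also linked, because a chance shift in miR-16 moves every ratio together. Its average shift will typically be around 15%, enough to hide real rises or occasionally produce a cluster of false changes in one direction. The plant control cannot reveal this.

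The likeliest list thus contains about one to three microRNAs, averaging one real responder and one or two false ones, and it could be empty. About nine of the ten responders will be missed, and flagged effects will look exaggerated. Normalising to the mean of all detected microRNAs removes most reference noise but raises power only to roughly 20–25%. Combining that with 12 to 15 donors should recover about nine of the ten.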